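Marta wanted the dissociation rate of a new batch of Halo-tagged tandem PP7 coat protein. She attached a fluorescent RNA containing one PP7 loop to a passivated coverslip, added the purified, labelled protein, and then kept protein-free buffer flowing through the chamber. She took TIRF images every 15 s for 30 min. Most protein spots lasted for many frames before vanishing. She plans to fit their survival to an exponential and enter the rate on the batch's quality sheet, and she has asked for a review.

Marta's plan is sound. Frames this far apart would mislead in a living cell, where tandem PP7 coat protein can leave a single loop within seconds and another molecule can take its place. A series of visits then looks like one long stay, and sub-second frames are needed to separate them.

Her complexes, however, are purified and sit under flowing protein-free buffer. Released protein is carried away, so there is no pool to refill the loop. A spot that persists over many frames is the same molecule, and 15 s sampling suits a lifetime of minutes. She can proceed as usual.

1. Correct for drift, align the channels, and select isolated RNA spots that have a protein signal of single-molecule brightness in the first frame.

2. Follow each protein until it disappears. Count this as a loss only if the RNA remains visible. If the RNA vanishes or the movie ends first, keep the observed time but treat the track as censored.

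3. Count the losses, d, and the total number of frame intervals at risk, n, including those in which a loss occurred. With the frame interval Δt equal to 15 s, calculate k_obs = −ln(1 − d/n)/Δt.

4. Plot the Kaplan–Meier survival curve on a logarithmic vertical axis. A roughly straight line supports a single rate.

5. Account for bleaching by repeating at two other frame intervals with the same exposure and power. Fit k_obs = k_off + b/Δt, where b describes bleaching per exposure. The intercept is the dissociation rate, and its reciprocal is the mean lifetime.

6. Repeat in independent chambers and report the spread, along with the buffer and temperature.

The result belongs on the quality sheet as an in vitro dissociation rate under those conditions, which is just what she set out to measure.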